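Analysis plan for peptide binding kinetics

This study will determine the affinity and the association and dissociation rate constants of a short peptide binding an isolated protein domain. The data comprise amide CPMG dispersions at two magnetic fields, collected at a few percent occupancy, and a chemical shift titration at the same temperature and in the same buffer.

The primary analysis will fix the bound population and fit the bound-state R2 independently. Interconversion among bound conformations can greatly increase that rate, causing an equal-R2 model to underestimate occupancy. Kd may then be an order of magnitude too high despite accurate shifts, although the generality of this error is unknown.

We will identify peaks that remain weak near saturation beyond residual free-bound broadening, and obtain Kd from titration lineshapes. For total site and ligand concentrations P and L, occupancy will be set to pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.

Bloch-McConnell fits will estimate R2 per state, residue and field, |Δω| per residue, and a global kex. Rates will follow from koff = (1 − pB)kex and kon = koff/Kd, with refitting across Kd and concentration uncertainties.

To assess bias, we will compare the equal-R2 model's Kd, (1 − pB)(L/pB − P), with the titration. The primary model should fit no worse, reproduce the titration shifts, and assign high bound R2 values to the weak peaks. Both koff estimates will be reported.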